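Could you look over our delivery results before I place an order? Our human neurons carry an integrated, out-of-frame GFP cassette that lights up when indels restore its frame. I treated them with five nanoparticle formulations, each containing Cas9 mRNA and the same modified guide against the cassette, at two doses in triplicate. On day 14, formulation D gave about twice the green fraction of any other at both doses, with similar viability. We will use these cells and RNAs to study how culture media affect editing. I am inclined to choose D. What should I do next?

Take D forward, because your screen supports that choice.

Green cells are an unreliable basis for choosing an editing formulation when the particles carry GFP mRNA. The signal then reflects delivery of one short transcript, and the order can change once the particles have to carry Cas9 mRNA and a guide. Your particles already contained the RNAs you will use, and your neurons turn green as a result of editing. The cassette registers only indels that restore its frame, but every formulation was scored with the same guide and target. You also allowed two weeks for edits to accumulate and saw the lead at both doses.

Proceed as you would with any reagent selection. Subtract the untreated background, and record D's mean green fraction relative to the runner-up at each dose, together with viability. Confirm its performance with a fresh preparation on your next differentiation, then place the larger order. There is no need to repeat the five-way screen.

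For the media experiments, choose a dose below the editing plateau so that you can detect increases as well as decreases.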